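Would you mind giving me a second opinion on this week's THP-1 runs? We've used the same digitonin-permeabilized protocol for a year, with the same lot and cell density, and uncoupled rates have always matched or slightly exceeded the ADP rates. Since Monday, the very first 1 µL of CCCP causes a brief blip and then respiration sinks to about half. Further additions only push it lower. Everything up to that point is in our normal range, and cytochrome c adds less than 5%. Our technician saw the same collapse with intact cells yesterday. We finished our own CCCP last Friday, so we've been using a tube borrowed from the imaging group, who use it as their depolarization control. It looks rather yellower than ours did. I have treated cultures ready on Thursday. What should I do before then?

The borrowed CCCP is almost certainly too concentrated, so your first addition overshoots into inhibition. Imaging stocks are often 10 to 50 mM, versus about 1 mM for respirometry, which fits the deeper yellow.

- Ask them to confirm the compound, concentration and solvent.
- Make fresh stock at your usual concentration, or dilute theirs to match. If nobody knows its strength, start at 1:100.
- Wash chambers, stoppers and syringes repeatedly with ethanol, then water, because CCCP lingers.
- By Wednesday, titrate spare untreated cells in 0.25 to 0.5 µM steps. You're ready if uncoupled rates match or exceed ADP rates again. Otherwise, get fresh CCCP or FCCP and retitrate.

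Keep this week's readings from before CCCP, and discard those after it.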